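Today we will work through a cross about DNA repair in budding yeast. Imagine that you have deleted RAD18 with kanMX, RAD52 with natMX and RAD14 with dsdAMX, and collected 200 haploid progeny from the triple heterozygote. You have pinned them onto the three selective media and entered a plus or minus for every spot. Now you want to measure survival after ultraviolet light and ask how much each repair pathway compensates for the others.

Those three columns look equally solid in a spreadsheet, but the D-serine column can hold far more mistakes than the other two. We have only a little evidence on how common that is, and the cause is unsettled. Since the selection depends on uptake and nitrogen source, doubt both the pluses and the minuses.

You may tell me that the parents scored properly. They are two genotypes out of eight. You may tell me that half the spots grew. Swap ten pluses with ten minuses, and half still grew, although a tenth of your calls are now wrong. For random, symmetric errors and balanced alleles, effects and interactions at that locus are multiplied by about one minus twice the error rate, so you have just lost a fifth. If the errors favor sickly strains, you may even discover an interaction that isn't there.

So write that column in pencil, and do the thing that matters most today: run colony PCR at RAD14 on every segregant, from the stock you will irradiate. Put three primers in the tube, one in the flank, one in the cassette and one in the native gene, so that each allele has its own band size. Run both parents and a tube with no DNA. If you see nothing, repeat it. If you see both bands, restreak and check ploidy.

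Next, test the two antibiotic loci in about thirty strains spread over the classes. One confirmed error, and you type everybody at that locus. Remember that finding none in n strains only bounds the rate near three over n, at 95% confidence. If you have expression data, make sure the deleted genes sit at background.

Then lay the plate calls beside the molecular calls. Do disagreements gather in one direction, on one plate or in one background? Retest them from single colonies. Keep plate, molecular and final columns, leave unresolved entries empty, check segregation again, and analyze the final column.

When may you skip the PCR? You may do so when all the progeny are sequenced, or when your plates have already matched PCR for these genotypes on this medium.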